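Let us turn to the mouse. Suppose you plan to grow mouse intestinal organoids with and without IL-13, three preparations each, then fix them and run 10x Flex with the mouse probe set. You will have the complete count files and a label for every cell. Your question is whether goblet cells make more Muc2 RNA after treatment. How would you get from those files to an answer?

First, split Muc2 into its individual probes, using the raw probe-by-barcode matrix. In human pancreatic organoids, one probe can carry nearly the whole count, and the default sum hides it. Whether mouse probes behave that way is unsettled, so look. Pool each probe by sample and cell type, compare totals, and then compare normalized fold changes. If they conflict beyond replicate scatter, or you want to rank Muc2 against another gene, use a second assay. If they are well measured and agree, a constant imbalance cancels, so keep your sums.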